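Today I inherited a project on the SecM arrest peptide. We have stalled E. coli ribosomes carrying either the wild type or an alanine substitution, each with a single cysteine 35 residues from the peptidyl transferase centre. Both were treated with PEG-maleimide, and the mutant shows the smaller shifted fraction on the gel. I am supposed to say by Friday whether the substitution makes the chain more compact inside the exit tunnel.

I cannot tell from this gel. Position 35 may already be outside, where labelling levels off at a different height for each construct. An extended chain can plateau lower than a compact one, so equating weak labelling with compaction could reverse my answer. I need single cysteines from 45 inward to 20, in steps of five. For each, I will calculate shifted/(shifted + unshifted), divide by that construct's own outer plateau, and find where the ratio crosses one half. The chain whose crossing lies farther from the centre is more compact.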